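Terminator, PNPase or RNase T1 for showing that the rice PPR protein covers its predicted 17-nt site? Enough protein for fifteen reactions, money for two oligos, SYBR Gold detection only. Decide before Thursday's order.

I'd order Terminator. A bound PPR protein should stop it at the 5′ edge of the site, leaving one product long enough to see with SYBR Gold. It needs a 5′ monophosphate, so that has to go on both oligos in Thursday's order.

1. Make the first oligo a purified RNA of about 50 nt, with a 20-nt unstructured leader, the 17-nt site and 13 nt downstream. Protection should leave roughly 30–35 nt, well separated from the input.
2. Make the second identical except for four or five substitutions at the positions the PPR code predicts most strongly. Check that neither folds into a stable hairpin, which could stall the enzyme by itself.
3. Work out the digestion before spending protein. Use 1 pmol RNA in 10 µl and find the least enzyme that clears both oligos in 20–30 minutes at 30°C. That is about 16 ng, so even 20% protection should be visible.
4. Spend three reactions on wild-type RNA with 0.2, 0.5 and 1.5 µM protein, prebound for 20 minutes, and a fourth on the highest concentration without enzyme to reveal contaminating RNases.
5. Spend six on wild type versus mutant in triplicate, at the lowest concentration that protects. That leaves five in reserve.
6. Stop with EDTA, treat with SDS and proteinase K so the protein cannot hold RNA in the well, and run a 15% urea gel with untreated RNA, enzyme-only lanes and small RNA markers.

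I'd be convinced by a band of the predicted size that needs both the protein and the intact site. It maps only the 5′ boundary, with the mutant supplying the evidence for specificity.

PNPase is the better choice if the protein is thought to define a transcript's 3′ end. T1 only reports on guanosines and gives small fragments that are hard to interpret without an end label. If no stall appears, I'd put the reserve into a gel shift in the digestion buffer to distinguish failed binding from failed blocking.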